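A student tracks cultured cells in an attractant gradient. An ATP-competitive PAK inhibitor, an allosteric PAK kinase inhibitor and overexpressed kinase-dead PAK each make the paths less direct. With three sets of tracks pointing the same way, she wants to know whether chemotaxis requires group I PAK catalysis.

**1. Why does the agreement leave her question open?**

Every treatment leaves PAK that cannot phosphorylate substrates but still binds partners. In fibroblasts, this protein is thought to build up as a scaffold and provoke PI3K-driven actin waves that drown out the cue. All three tools could share that on-target gain of function.

**2. How can she tell whether this applies to her cells?**

She must look, since laboratories report different outcomes and some cancer lines lose phospho-AKT instead. She should compare inhibitor with vehicle for phospho-AKT over total AKT, spreading and cortactin rings, scoring at least 100 cells per replicate. Lower phospho-AKT cannot exclude local PIP3 patches, so she should continue either way.

**3. Which experiment addresses the requirement?**

She should track cells in vehicle, PAK inhibitor, 10 µM LY294002 to inhibit PI3K, and both drugs. For each, she subtracts persistence (net displacement/path length) without a gradient from persistence with one. If LY294002 spares this response and removes the defect while PAK remains inhibited, catalysis is dispensable under those conditions. If LY294002 alone abolishes it, the test is uninformative.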